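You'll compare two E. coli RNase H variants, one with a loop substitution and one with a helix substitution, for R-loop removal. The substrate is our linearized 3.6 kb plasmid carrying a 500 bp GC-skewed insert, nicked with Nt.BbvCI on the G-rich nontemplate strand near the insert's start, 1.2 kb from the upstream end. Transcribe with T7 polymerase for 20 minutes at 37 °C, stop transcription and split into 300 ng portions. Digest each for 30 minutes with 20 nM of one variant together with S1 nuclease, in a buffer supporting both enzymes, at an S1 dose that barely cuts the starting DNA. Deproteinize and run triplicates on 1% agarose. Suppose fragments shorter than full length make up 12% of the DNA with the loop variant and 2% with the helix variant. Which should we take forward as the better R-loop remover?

The tempting reading is that S1 cuts surviving R-loops, so the helix variant, with fewer fragments, removed more. But a shorter fragment on an ordinary agarose gel requires both DNA strands to be broken. S1 readily attacks the displaced nontemplate strand, while the template strand is paired with RNA. The RNA is therefore protecting the template as well as holding the loop open, and a molecule that keeps its hybrid should mostly stay near full length.

What happens when RNase H removes that RNA with S1 present? If the displaced strand is intact, it reanneals and the DNA survives. If S1 has already eaten into it, the template is left exposed across a gap and S1 can finish the break. The nick matters here too. Besides favouring R-loop formation, it gives the displaced strand a free end, so one further S1 cut can release a piece and create that gap. Breakage across the insert would give fragments of roughly 1.2 to 1.7 kb and 1.9 to 2.4 kb.

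Could S1 simply be cutting opposite the nick? It barely cuts the starting DNA, which already carries that nick. Different R-loop yields don't explain the difference either, because both portions came from one transcription. A contaminating nuclease in one preparation is possible, but nothing given points to it.

The serious alternative is that the helix variant works so fast that the DNA reanneals before S1 damages it, or before S1 occasionally cuts through at a loop junction. I can't exclude that from one endpoint. However, it requires clearing a long hybrid before S1 makes even a cut or two in hundreds of exposed nucleotides. The more straightforward reading is that more RNA removal exposed more template.

I would take the loop variant forward, with moderate confidence. Before dropping the helix variant, I would run a short time course of both without S1, following loss of the R-loop mobility shift, to exclude that very fast alternative.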